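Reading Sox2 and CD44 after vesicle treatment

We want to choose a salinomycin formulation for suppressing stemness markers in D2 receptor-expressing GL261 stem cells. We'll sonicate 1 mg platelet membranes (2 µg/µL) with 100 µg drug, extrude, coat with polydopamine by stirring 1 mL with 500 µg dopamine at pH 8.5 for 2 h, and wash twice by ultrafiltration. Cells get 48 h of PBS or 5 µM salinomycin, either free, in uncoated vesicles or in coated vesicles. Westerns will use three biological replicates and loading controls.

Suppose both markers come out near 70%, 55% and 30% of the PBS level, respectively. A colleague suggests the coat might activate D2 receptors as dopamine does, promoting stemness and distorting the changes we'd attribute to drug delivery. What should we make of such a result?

The obvious reading is that coated vesicles work best, lowering both markers by about 70%, against 45% for uncoated vesicles and 30% for free drug at the same dose.

Could D2 activation undo that? The coat would have to act as an agonist, yet polymerisation oxidises and cyclises much of the dopamine into an insoluble material, and the washes remove most remaining monomer. More decisively, the proposed effect runs the wrong way. Promoting stemness would raise Sox2 and CD44 in the coated group, which has the lowest levels. If it happened at all, it would make you underestimate the delivery benefit, and it could not have created the advantage. Any such effect is also already included in the net suppression on which you are choosing.

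The ranking therefore holds. Provided the differences are consistent across your three replicates, take the polydopamine-coated vesicles forward as the formulation that best suppresses these markers.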